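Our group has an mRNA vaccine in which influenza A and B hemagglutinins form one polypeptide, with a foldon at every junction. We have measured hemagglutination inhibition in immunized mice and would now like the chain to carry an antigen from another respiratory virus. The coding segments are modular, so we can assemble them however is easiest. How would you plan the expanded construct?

Fix influenza B hemagglutinin directly behind the signal peptide before deciding anything else. Follow it with the A hemagglutinins, and attach the newcomer last. Retain your foldons, which can be repeated, but do not assume they let you shuffle the segments freely. Even with long linkers, an antigen in front of B can reduce inhibition titers to B and sometimes to the next hemagglutinin along. This default has only modest support in mice, so immunize with the old and expanded constructs side by side and assay every strain.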